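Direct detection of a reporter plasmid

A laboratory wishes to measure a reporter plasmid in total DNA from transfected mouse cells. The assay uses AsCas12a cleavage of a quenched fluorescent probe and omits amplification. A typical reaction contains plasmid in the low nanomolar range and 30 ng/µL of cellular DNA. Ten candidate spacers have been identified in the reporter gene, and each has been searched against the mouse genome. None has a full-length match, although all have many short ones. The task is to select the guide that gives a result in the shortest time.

Selection should begin with the base composition of the seed. Unrelated DNA delays Cas12a at decoy sites, where a PAM lies beside a seed match; a PAM or a match alone has little effect. It might seem sufficient to minimize the number of decoys. However, the total delay also reflects the time spent at each, and guides facing equal numbers can be slowed by anything from roughly 1.5-fold to severalfold. In an AT-rich genome, minimizing the count also favors GC-rich seeds and may select a more inhibited guide.

The following procedure takes both factors into account.

1. For each guide, isolate the eight spacer bases nearest the PAM, using the guide's own sequence. Record the purine, GC and uracil fractions. Whole-spacer GC content is no substitute.
2. Give priority to seeds with roughly five or more purines, and then to those with low GC content.
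3. Demote pyrimidine-rich seeds, above all those rich in uracil. A seed with six adenines and two cytosines is thus a much better prospect than one with six uracils and two cytosines, although their GC contents are identical.
4. Review genomic decoy counts as a secondary criterion, paying particular attention to abundant repeats.
5. Assay the leading candidates in triplicate, with and without 30 ng/µL of DNA from untransfected cells, holding the plasmid concentration constant.
6. Subtract the corresponding no-target controls, determine the time to half of the plateau fluorescence, and calculate r = (half-time with background) / (half-time without background).
7. Adopt the guide with the shortest half-time in background. A value of r near 1 indicates robustness, but a robust guide may still be slow.

The experimental steps should not be omitted. The composition rules derive from a small set of guides in synthetic random DNA, and some purine-rich seeds are still strongly inhibited. Their reliability with biased genomes, other Cas12a orthologs or much scarcer targets is unknown.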